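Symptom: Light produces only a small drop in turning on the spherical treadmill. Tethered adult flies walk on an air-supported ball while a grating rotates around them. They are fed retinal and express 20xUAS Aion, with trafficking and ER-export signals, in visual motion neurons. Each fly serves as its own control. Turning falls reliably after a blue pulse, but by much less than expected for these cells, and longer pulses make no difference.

Likely cause: Turning may already be reduced before the pulse, which a within-fly design cannot reveal. The display could be opening Aion. Alternatively, strong expression with these signals can impair behavior without activation, possibly through dark leak or protein overload.

Check: Compare pre-pulse turning with that of retinal-fed driver-only and effector-only flies. If it is lower, deal with light first, because Aion integrates dim illumination over minutes. Shield the rig, filter or dim the display equally for all genotypes, close the channel with 595 nm light, and retest promptly.

Remedy: If the deficit survives the exclusion of activating light, change to 5xUAS at the same landing site. Confirm that turning starts at control levels, falls after 460 nm light, and returns after 595 nm light. Compare the inhibition with Kir2.1 under the same driver.

Scope: Although 5xUAS is the preferred start for this Aion construct, support comes from a single larval cell type, so adults need these checks. KCR1 users should begin with the validated 20xUAS stocks and check their baseline in the same way.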